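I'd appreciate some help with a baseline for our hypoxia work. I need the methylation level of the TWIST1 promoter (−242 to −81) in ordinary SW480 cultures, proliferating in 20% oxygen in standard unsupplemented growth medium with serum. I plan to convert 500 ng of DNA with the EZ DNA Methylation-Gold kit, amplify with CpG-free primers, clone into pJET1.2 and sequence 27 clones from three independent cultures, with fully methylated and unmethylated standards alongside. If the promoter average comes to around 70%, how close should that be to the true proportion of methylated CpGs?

I first ask what else would read as methylated. Bisulfite leaves 5-hydroxymethylcytosine looking like 5-methylcytosine, so the 70% includes both. To matter, it would need to occupy something like a tenth of these CpGs. Proliferating cancer lines generally carry very little, because replication dilutes it and TET activity is low, particularly without added ascorbate. I would roughly expect a contribution of a percentage point or two at most. That needs reconsidering if hypoxia later changes the signal, but it doesn't undermine this baseline.

Next I consider conversion and amplification. An input of 500 ng suits the kit, and conversion failure should be around 1% or less, which the unmethylated standard and non-CpG cytosines will verify. Pure standards cannot reveal preferential amplification of one form, although a 50:50 mixture would. With CpG-free primers and a short target, I have no particular reason to expect a large skew.

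That leaves the number of molecules sampled. CpGs on one molecule tend to agree, so I count clones as the units. If all 27 were either fully methylated or fully unmethylated, the standard error would be about nine points. With mixed patterns within clones, it would be roughly three to five.

I would take 70% as a sound estimate of the true methylated proportion, with little systematic error. Expect it to be within roughly 10 percentage points, widening to about 17 if the clones are all-or-none, and calculate the final interval from the per-clone values.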